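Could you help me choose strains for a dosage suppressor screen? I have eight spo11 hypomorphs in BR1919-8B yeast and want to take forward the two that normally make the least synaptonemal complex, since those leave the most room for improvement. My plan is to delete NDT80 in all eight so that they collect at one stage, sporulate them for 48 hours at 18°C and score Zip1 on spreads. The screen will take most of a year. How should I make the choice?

Choose your two alleles from cells that keep NDT80, and use Red1 staining to match stages roughly. Under the arrest you propose, some severe hypomorphs go from rare, partial synaptonemal complex (SC) to at least some SC in nearly every prophase nucleus. Experience at the bench is that other alleles barely respond. You could therefore discard one of your best candidates because it looks mild, and a wild-type control would give no warning, since it synapses fully anyway.

Sporulate all eight as isogenic NDT80 diploids alongside wild type. Keep them all at 18°C, because many spo11 alleles are cold sensitive, and harvest at 30 hours, near peak SC. Stain spreads for Zip1 and the prophase marker Red1, then classify at least 100 Red1-positive nuclei per strain. Zero or one Zip1 line means no SC, two or more means partial SC, and lines throughout mean full SC.

Nobody has compared how accurately the two procedures rank alleles, but unarrested cells show the phenotype you want to suppress. Take the two lowest from those counts into the screen.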